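One position on a separation can belong to several molecules, and the expected one usually gets all the credit. In brain blots, secreted amyloid precursor protein runs almost level with its full-length parent. An antibody against a domain they share lights up both, inflating the secreted amount. An antibody specific for the cut end supplies the distinction that position cannot.

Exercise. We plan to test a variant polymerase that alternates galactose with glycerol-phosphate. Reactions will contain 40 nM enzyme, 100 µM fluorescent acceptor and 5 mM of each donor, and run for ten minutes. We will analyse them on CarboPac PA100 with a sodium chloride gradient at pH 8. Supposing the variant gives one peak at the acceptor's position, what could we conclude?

Solution. Identity here rests on position alone, among relatives that all give the same signal, so any that travel together will be counted as one. The tag corresponds to the shared domain, and the acceptor to the overcounted protein. A slow variant could therefore be declared dead.

We could not conclude inactivity. On this column, galactose moves short chains earlier and glycerol-phosphate moves them later, so five or more repeats can leave the peak almost unmoved. Mix quenched samples 1:1 with 2 M sucrose and run a 25% polyacrylamide gel, first confirming that it separates known short products from acceptor. Stain with Alcian blue and silver, and score an acceptor-dependent ladder or smear distinct from the acceptor and single-transfer controls.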